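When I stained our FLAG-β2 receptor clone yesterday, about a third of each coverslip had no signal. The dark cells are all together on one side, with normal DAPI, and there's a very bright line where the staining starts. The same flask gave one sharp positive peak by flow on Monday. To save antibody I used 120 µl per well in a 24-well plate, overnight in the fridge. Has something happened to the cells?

Your cells are almost certainly fine. The likeliest explanation is that 120 µl didn't keep the whole coverslip under antibody. That is only about 0.6 mm of liquid in a 24-well plate, and the meniscus draws much of it to the walls, so a slightly tilted shelf and overnight evaporation can leave one side dry. The bright line is where antibody concentrated at the drying edge, and DAPI looks normal because it presumably went on later in a larger volume. Cells losing expression would be scattered or in small colonies, and would have shown up by flow on Monday.

For the next run, either of these should fix it:

- To stain in the well, use 250 to 300 µl, check that the coverslips are lying flat and submerged, and put the sealed plate in a level box with wet tissue.
- To save antibody, place each coverslip cells down on a 30 to 50 µl drop on Parafilm in a closed, humid box. Use your usual dilution, overnight at 4 °C or for an hour at room temperature. Afterwards, pipette PBS under the edge to float the coverslip so you don't shear the cells when lifting it.

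Keep the cells covered during blocking and secondary too, and aspirate only a few wells at a time during washes, since even brief drying causes artefacts.

If the coverslips are still in their original orientation, dark areas all facing the same way would confirm a tilt. Otherwise, just stain one spare in 300 µl. Should the boundary persist, check that the fixative and any permeabilisation solution cover the whole coverslip.

Yesterday's coverslips will do for a qualitative look well inside the stained area, but I wouldn't quantify them, because the antibody concentration will have varied across the glass. There's no need to thaw or reselect the clone.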